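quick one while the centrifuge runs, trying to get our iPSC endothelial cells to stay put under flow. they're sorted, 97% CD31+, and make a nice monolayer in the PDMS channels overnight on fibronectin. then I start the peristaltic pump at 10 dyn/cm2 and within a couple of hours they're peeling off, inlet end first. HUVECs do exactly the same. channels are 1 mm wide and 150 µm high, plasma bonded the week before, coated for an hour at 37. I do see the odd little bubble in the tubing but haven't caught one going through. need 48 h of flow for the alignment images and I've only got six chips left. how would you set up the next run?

I'd anchor the coating better and ramp up damped flow. Since HUVECs peel too, my bet is weakly adsorbed fibronectin meeting sudden, pulsing shear. Week-old PDMS has turned hydrophobic again.

Treat the channels with fresh 2 mg/mL dopamine in 10 mM Tris, pH 8.5, for an hour, rinse thoroughly, then coat with 50 to 100 µg/mL fibronectin for two hours at 37. Give the cells 48 hours to settle, feeding twice daily.

Put an air-filled damper after the pump and a bubble trap just before the chip, since one unseen bubble can strip cells. Equilibrate medium and tubing in the incubator overnight, and connect droplet to droplet. Start at 1 dyn/cm² for two hours, then step through 2, 4, 6 and 8 for two hours each, counting your 48 hours from reaching 10. That should be about 0.3 mL/min in your channels, so check by weighing the outflow.

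Use just two chips first, one with each cell type, and film the inlets. Sudden bare streaks suggest bubbles, while gradual lifting points to adhesion. If they still lift, try APTES and glutaraldehyde before the fibronectin, or borrow a pressure-driven pump. If only the inlet suffers, image mid-channel.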